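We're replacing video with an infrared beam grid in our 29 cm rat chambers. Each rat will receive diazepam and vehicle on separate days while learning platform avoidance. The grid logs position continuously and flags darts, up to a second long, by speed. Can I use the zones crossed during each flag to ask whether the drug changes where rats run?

Use them alongside a second scoring. A flag covers only fast movement, whichever instrument records it, and can omit the departure and arrival points. For rat darts in this task, a second of surrounding track each way can make large differences in zone labels undetectable and uncover others.

Assign platform, lever, both or neither from the flagged samples. Repeat using the log from 1 s before each flag begins until 1 s after it ends. Run your paired comparison on each, and publish both, pointing out any drug conclusion that changes.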